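Test enhancers with the gene's own polyadenylation site

In MCF7 cells, with promoters from genes that have alternative 3′UTRs, an enhancer can raise output from a reporter ending in a weak proximal polyadenylation site (PAS) while output with the standard SV40 PAS stays flat or falls. An SV40-only assay can therefore make you discard a working enhancer.

The PTEN enhancer reduces read-through at the weak site without changing mRNA stability or the start site. The likely explanation is that more transcripts get processed there, while the strong SV40 site has little room to improve. Whether the enhancer acts on the cleavage machinery or on polymerase elongation or termination is unknown, but the advice is the same.

Build four Renilla constructs with the native promoter: with and without the enhancer, each ending in either the SV40 PAS or the gene's proximal PAS. For the proximal pair, replace the SV40 PAS completely, including about 100 bp of sequence around the new site. In 24-well plates, transfect equimolar amounts, 400 ng per well for a 5,000 bp plasmid, with 100 ng of firefly control, and read at 24 hours.

Report the enhancer's firefly-normalized fold change for each PAS, then divide the proximal fold change by the SV40 one. Responsive combinations give roughly two to five. This shows whether SV40 hides an effect, but not why. If the ratio is within replicate scatter of one, SV40 suffices under those conditions. If it is higher, examine the RNA before claiming better processing.

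Workable methods are an actinomycin D chase for stability, 5′ RACE for the start site, and read-through qPCR using linearized plasmid, DNase-treated RNA and random hexamers.

Whatever the reporter shows, measure isoforms as well as total mRNA when you perturb the endogenous enhancer, both at rest and after activation. At PTEN, heterozygous enhancer deletion blocks the short-isoform switch induced by 24 hours at pH 6.5. It barely changes resting isoforms, total mRNA or protein, so a reporter gain need not mean more endogenous product.

The reporter effect holds for two enhancers and the PTEN and NUDT21 promoters. It isn't established in other cell types or for alternative-3′UTR genes generally, nor is the endogenous effect beyond PTEN. Non-proximal sites respond inconsistently. With the single-UTR GAPDH promoter, the same enhancers raise transcription, and SV40 captures their effect.

If you only need to know whether an element raises transcript production, keep the SV40 PAS. Before calling an enhancer inactive at a gene with alternative 3′UTRs, run all four constructs and test its effect on endogenous isoforms.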